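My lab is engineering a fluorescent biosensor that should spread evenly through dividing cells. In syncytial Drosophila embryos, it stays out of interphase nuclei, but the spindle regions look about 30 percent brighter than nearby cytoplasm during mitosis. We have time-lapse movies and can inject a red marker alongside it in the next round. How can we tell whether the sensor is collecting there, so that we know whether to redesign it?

Choose your marker by its chemistry, and verify that it does not collect in spindles itself. Begin with nonreactive polyethylene glycol (PEG) labeled with rhodamine, in a size that interphase nuclei keep out. Injected alone, it should give a spindle-to-cytoplasm ratio that climbs to about one and stops. Check that endpoint against free GFP in other embryos, and swap the dye or polymer if the marker runs clearly high.

Dextran is the tempting alternative, but it could let a faulty sensor pass. In C. elegans embryos, it becomes enriched around the spindle after the envelope opens, unlike PEG, and changing its size barely shifts the timing. A marker that was also 30 percent enriched would make your sensor look perfectly even. This behavior is not widely documented, so your own controls must settle whether it applies in flies.

Next, coinject sensor and marker, exclude centrosomes from your regions, and wait for the red signal to level off. Calculate E = (sensor spindle/sensor cytoplasm)/(PEG spindle/PEG cytoplasm), keeping both individual ratios in your report. An E consistently above one indicates that the sensor collects there, possibly nonspecifically.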